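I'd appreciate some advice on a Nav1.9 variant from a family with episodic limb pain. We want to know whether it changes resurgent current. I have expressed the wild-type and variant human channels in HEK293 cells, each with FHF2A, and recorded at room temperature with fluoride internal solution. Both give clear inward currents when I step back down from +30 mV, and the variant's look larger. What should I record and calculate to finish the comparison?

First establish when in the sweep the variant's current is larger. FHF-dependent resurgence in Nav1.9 reaches its peak in roughly 2 ms. Current that accumulates over tens of milliseconds and does not decline needs no FHF and is probably window current. A variant with shifted gating could increase that alone, and an overall maximum would misreport it as extra resurgence.

1. Add controls for both channels, either without FHF or with FHF2B.
2. From a holding potential of −120 mV, apply +30 mV for 20 ms, followed by 100 ms test steps from +10 to −100 mV in 5 mV increments.
3. Overlay each channel's normalized FHF2A and control records, and identify the added early hump. In wild type, expect it to be greatest around −85 mV. Check the variant's timing for yourself.
4. Set a fixed measurement window after most of the control tail and ahead of the slow component. Inspect both genotypes, since a slower variant tail could intrude. A 4 ms start is workable but misses about a fifth of the wild-type peak at −70 mV, so begin sooner if you can.
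5. Divide the greatest leak-subtracted inward current in that window by the peak transient current near −30 mV, and multiply by 100. Leave the late current unsubtracted. Removing it would most penalize whichever channel develops more of it.
6. Record 1 s repolarizations to confirm that the hump disappears and the slow component lasts.
7. Graph the final current against voltage and compare its shape with activation(V) × availability(V) × (V − Erev), where Erev is the reversal potential. Measure these curves for every channel and FHF combination, as A-type FHFs can shift availability about 10 mV positive. Agreement is only indirect evidence for window current.

Present the early and late components as two separate comparisons. Only a difference in the early, FHF-dependent one supports a claim about resurgence.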